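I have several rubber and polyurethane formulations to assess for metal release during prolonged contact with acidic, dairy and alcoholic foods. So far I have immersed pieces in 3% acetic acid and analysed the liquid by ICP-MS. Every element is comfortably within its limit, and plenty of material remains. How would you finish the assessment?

Add 50% ethanol before passing any of them. Although acid seems the harshest choice for metals, certain elastomers lose so much more lead or nickel to ethanol that a wide pass becomes a failure.

For every formulation, run separate replicates and blanks in each liquid, allowing 2 mL per cm² and ten days at 40 °C. Keep the acid, which usually extracts more zinc and aluminium. Then work element by element, letting the larger of the two values decide the verdict. Meanwhile, record dairy and alcoholic uses as untested.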